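Materials that seem merely to hold a sample can also capture molecules from solution, because many slight attractions accumulate over a large area. Lignin used as an enzyme carrier can take up nearly all the protein even when its attachment groups are sparse, probably by adsorbing it. Its water-repelling backbone probably inactivates that protein too, so nearly complete loading can yield very little activity.

Nitrocellulose used to isolate RNA crosslinked to protein sometimes retains uncrosslinked RNA as well, making the bound signal look larger. The mechanism there is unknown, but in both cases the support seems to keep more than its intended chemistry explains.

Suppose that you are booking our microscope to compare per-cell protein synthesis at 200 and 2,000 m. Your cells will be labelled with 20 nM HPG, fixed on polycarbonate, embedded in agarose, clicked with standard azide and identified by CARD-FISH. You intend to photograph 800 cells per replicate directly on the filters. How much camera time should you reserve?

The booking depends on contrast, and this plan bathes a support in label before imaging it. Any label that stays will compete with the specimen. Think of the agarose as the carrier or membrane, and the dye as the unwanted passenger. Background is about twice as high when embedding comes first, possibly because dye remains in the gel. You will lose the faintest cells, underestimate the active fraction and calculate mean activity from the brighter remainder. Longer exposures brighten the background too.

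Please revise the preparation before booking. Click without agarose, using 5–10 µM picolyl azide for 30 minutes; this more efficient reagent roughly doubles the cells detected. Wash three times, dry, and then embed and hybridise. Transfer to slides coated with 3% gelatine, where background is about a third of that on the membrane. Bring one pilot sample per depth to check cell and signal retention, starting with two-second exposures, and multiply the time it takes by your number of replicates.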